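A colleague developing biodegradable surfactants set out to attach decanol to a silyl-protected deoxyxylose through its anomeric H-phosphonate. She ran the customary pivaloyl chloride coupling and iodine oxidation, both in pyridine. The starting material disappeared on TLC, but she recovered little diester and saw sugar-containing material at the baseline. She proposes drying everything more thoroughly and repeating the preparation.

Drying alone is unlikely to help. Pyridine can displace the activated anomeric phosphorus group, so the baseline material may be an N-glycosyl pyridinium salt, which she can check by mass spectrometry. She should switch both stages to hindered 2,6-lutidine. The coupling will need about a day at room temperature, followed by ³¹P NMR. She should then oxidise with 1.5 equivalents of iodine in 50:1 lutidine/water for an hour at 0 °C. Around 40% is a reasonable target, although her sugar is untested and deserves a small trial run.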